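In inflamed mouse skin, a cell can have a macrophage's unlobed nucleus and several of its markers, yet carry the neutrophil protein Ly6G and probably belong to another lineage. Such cells arrive late, so the usual criteria overcount macrophages most in later samples.

Likewise, bacteria recovered from an inoculated mouse can match the administered Staphylococcus strain at all seven genes used for routine typing, yet descend from residents that came with the animal. They are then tallied as successful colonisers. Both tests admit an unanticipated population.

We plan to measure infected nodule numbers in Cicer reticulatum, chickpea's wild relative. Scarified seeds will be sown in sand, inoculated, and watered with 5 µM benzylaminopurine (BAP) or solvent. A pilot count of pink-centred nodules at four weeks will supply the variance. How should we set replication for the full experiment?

The calculation rests on an identifier borrowed from other conditions, where it had no imitators. Here pinkness replaces the markers or genetic type, and BAP-induced pseudonodules are the possible extra population. Including them would raise the treated mean and give us the variance of the wrong quantity.

In cultivated chickpea, mature pseudonodules can show pink centres and peripheral vasculature without rhizobia, so colour cannot establish infection. In the wild species this is only a suspicion, which the pilot should settle.

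1. Add uninoculated plants, with and without BAP.
2. Section pilot structures centrally, including pink ones, and stain with 0.05% toluidine blue at pH 4.4.
3. Score infection by large central cells with dark purple contents.
4. Calculate replication from those counts, and budget for continued sectioning unless colour tracks infection.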